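An immunologist would naturally assume that a week of low oxygen suppresses natural killer cells more clearly than three days. Yet in mixed blood cultures, the early shortfall in interferon has reversed by then, probably because the control cells divide and produce less.

An imager might likewise wait a day for manganese to travel from mouse cortex to the brainstem. It can arrive within hours and already be fading at the scan, probably because it is cleared faster than it is replenished. Each delay gives a second process time to obscure the first.

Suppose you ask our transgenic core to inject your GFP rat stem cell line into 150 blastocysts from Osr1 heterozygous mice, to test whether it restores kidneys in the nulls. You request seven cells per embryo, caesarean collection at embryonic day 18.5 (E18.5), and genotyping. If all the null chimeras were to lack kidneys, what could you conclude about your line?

In your order, the second process is embryo death. Limited evidence puts the requirement for rescue at about 30–40% rat cells in the tail, and survival at that level at no later than E14.5. Your fetuses would be those with too few rat cells, so even a good line would appear to fail. Whereas a dimmed brain region can still be measured, these successes would drop out of the sample altogether.

Please request collection at E13.5, eleven days after transfer. We will record viability, genotype and kidney number, and measure tail chimerism by flow cytometry. Report the fraction of live null chimeras with kidneys separately above and below the threshold, and withhold judgement if none reaches it. For later nephron markers, add five to seven days of filter culture to your order.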